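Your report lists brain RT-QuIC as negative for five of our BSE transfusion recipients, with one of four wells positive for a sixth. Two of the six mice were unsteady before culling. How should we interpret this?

Treat five as having no detectable brain seeding activity and the sixth as inconclusive. One well in four falls below the usual criterion of at least two, and could reflect either spontaneous conversion or very little seed. Unsteadiness alone doesn't establish transmission, and may reflect age or another illness, particularly if controls were also unsteady. However, transfused BSE blood may cause disease with abnormal PrP confined to the spinal cord or undetectable anywhere, so negative brain RT-QuIC can't clear these mice.

I'd retest the sixth mouse and both unsteady animals from fresh homogenate, blinded, with eight wells at each of three tenfold dilutions and age-matched negative brain. Concentrated brain can inhibit the reaction, which a spiked aliquot would reveal. The positive control should be BSE in the same mouse line, because some substrates detect classical BSE poorly. Repeated positive wells with clean controls would support infection, while a single late signal that doesn't recur is probably noise.

For independent evidence, examine histology and PrP immunohistochemistry in all six against age-matched controls, including brainstem, cerebellum and cervical, thoracic and lumbar cord. Test spleen, which can become positive first in some lines but stay negative in atypical disease. Check whether the sixth mouse was one of the unsteady pair, and whether culling preceded the expected incubation period, which can be very long after transfusion.

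Specific deposits anywhere mean infection. Report unexplained signs or lesions without PrP as suspected atypical disease, which needs bioassay to confirm. If signs, lesions and abnormal PrP are all absent, report no transmission detected at those survival times, or indeterminate if cord wasn't examined. Even zero out of six is compatible with a true transmission rate of up to about 40%.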